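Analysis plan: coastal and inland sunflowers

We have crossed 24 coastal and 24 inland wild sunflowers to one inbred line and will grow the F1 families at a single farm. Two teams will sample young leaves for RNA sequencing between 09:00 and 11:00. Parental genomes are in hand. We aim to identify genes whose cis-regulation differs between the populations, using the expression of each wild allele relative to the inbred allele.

**Collection.** Coastal and inland families will be paired within randomised blocks, and each team will alternate between them, logging order, time and position. This is essential because two alleles can respond differently to the advancing morning. Within two hours, order may shift more genes' ratios than ancestry does. Evidence on that magnitude is limited, so we will measure it here.

**Counting.** We will phase parental SNPs, remove reads that fail allele-swapped remapping, and count each assignable read once per gene.

**Analysis.** We will first plot population against order. If the populations were collected consecutively despite this plan, we will report their differences as confounded and resample. Otherwise, we will fit each gene with precision weights:

log2(wild/inbred) = population + block + team + cubic polynomial of order within team.

**Reporting.** We will give the numbers of genes associated with order and with population, and show population effects before and after adjustment. Remaining differences will support cis-regulatory divergence in young leaves at this farm, without establishing adaptation.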